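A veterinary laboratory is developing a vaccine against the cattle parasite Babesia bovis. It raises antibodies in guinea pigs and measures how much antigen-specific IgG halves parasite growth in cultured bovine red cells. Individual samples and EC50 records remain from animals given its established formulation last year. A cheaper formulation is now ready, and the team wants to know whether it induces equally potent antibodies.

**Question 1. Why is testing new samples beside last year's insufficient?**

It equalizes assay conditions but leaves formulation confounded with animal cohort. In rabbits, potency per microgram of specific IgG can move two- to threefold between cohorts despite identical vaccination. That evidence is slight and may not carry over to guinea pigs, but the team cannot assume its animals are exempt.

**Question 2. What experiment answers the question?**

Divide one batch of guinea pigs randomly among the cheaper formulation, the established regimen and negative controls. Vaccinate them together and bleed them after the same interval. Estimate each animal's EC50, then calculate the geometric mean ratio between these concurrent vaccine groups. Equivalence requires its confidence interval to fall within limits set in advance.

**Question 3. What can last year's samples reveal?**

Retested as their own group, they allow two checks. A mismatch with their records suggests measurement drift or deterioration. If they match their records yet differ from the newly vaccinated established group, a cohort or vaccine-lot effect is likely. They never enter the formulation comparison.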